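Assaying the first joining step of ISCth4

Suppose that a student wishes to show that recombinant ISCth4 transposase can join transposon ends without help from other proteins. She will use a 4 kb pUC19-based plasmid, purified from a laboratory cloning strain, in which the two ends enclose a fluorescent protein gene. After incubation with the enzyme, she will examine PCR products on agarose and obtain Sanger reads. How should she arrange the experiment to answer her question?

She should begin by linearizing the donor. In vitro, ISCth4 forms detectable junctions on linear DNA but not on the same plasmid in its supercoiled form, which is the main form recovered from bacteria. An untreated plasmid can therefore conceal the activity she hopes to demonstrate.

The donor is cut at a single site outside the ends, their flanks and the region to be amplified. ScaI is suitable if it has one such site. A 100 μl reaction containing 500 ng of cut donor, 500 nM transposase and 5 mM magnesium acetate is then held at 37°C for 18 hours. These conditions suffice, though they may not be optimal. Two negative controls run alongside it: inactive enzyme with the same DNA, and active enzyme with linear DNA bearing a single end.

Because the yield is low, 5 μl of stopped reaction is amplified for 35 cycles with primers directed outward through the ends. The expected size is:

product length = left primer-to-end distance + right primer-to-end distance + short spacer

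Bands of other lengths occur even without joining. The correct band is cloned, and roughly two dozen colonies are sequenced, since true junctions may be a minority. Their spacers should match the DNA flanking the ends in the donor.

The reason cutting helps has not been established. Supercoiling may resist the bending that brings an end into the active site. Alternatively, opening the circle may let the enzyme load or the ends align. Activity on a topoisomerase-relaxed circle would implicate supercoiling, though it would not prove the bending account. The choice of explanation does not alter the procedure, since one cut both releases supercoils and opens the circle.

The benefit is known for one donor and cut site, and should not be assumed in cells. Integration has the reverse preference and is much faster into supercoiled target. The student should therefore leave any later target uncut, and cut her donor before the enzyme is added.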